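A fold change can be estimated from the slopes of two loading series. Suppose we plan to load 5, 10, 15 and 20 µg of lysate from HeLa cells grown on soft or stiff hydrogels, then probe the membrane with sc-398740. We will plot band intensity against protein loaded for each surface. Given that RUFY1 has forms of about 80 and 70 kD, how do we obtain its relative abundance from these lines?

Band intensity arises from whatever the antibody binds at a given position, and within the linear range it is proportional to the mass loaded, m. In HeLa lysates, sc-398740 binds long RUFY1 at 80 kD. Its 70 kD band is non-specific and survives RUFY1 knockdown, although it lies where the short isoform should.

Write the upper signal as mL and the lower as mB, where L and B are signals per microgram. Summing gives m(L + B), with slope L + B. The unwanted signal therefore enters the slope, and a perfectly straight line does nothing to reveal it.

Now let stiffness multiply L by f while B stays constant. The ratio of summed slopes is

(fL + B)/(L + B) = 1 + (f − 1) × L/(L + B).

Since L/(L + B) is below one, the estimate is pulled toward no change. Using the upper band alone gives fL/L = f, whatever produces B.

Accordingly, fit only the 80 kD intensities, divide the stiff slope by the soft slope, and report the fold change in long-isoform RUFY1.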